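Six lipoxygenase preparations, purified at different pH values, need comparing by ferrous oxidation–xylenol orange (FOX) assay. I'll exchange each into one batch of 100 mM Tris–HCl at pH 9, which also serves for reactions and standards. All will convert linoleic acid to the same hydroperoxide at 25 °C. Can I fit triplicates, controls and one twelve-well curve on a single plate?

One curve for samples of mixed origin makes me pause, because differences in the surrounding liquid can pass for differences in concentration. In FOX, hydroperoxide in Tris gives about twice the signal at pH 10 as at pH 8, despite the reagent's excess acid. The cause is unknown, but comparing across buffers or pH values requires a curve for each.

My samples won't differ that way when they meet the reagent. They share buffer, pH and product, so one curve suffices. Eighteen reaction wells, three no-enzyme controls and twelve standards make 33 wells. I'll run one plate, subtract the control and use the same slope throughout.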